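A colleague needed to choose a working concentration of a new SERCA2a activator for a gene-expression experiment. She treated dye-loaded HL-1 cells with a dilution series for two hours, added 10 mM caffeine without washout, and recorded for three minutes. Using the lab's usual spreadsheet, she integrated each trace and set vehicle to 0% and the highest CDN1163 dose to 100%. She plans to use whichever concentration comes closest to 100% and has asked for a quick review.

That calculation could select far too high a concentration, or dismiss a good activator as feeble. High-dose CDN1163 can extend half-decay from a few seconds to nearly a minute, so much of its area may be calcium that is slow to leave. Under caffeine, removal depends mainly on the Na⁺/Ca²⁺ exchanger, and a clean SERCA activator has no reason to reproduce that tail. Switching to percent of CDN1163's peak would not fully help, because the peak may also be inflated.

She can reuse her recordings. She should first overlay CDN1163 and vehicle traces, since the slowing is documented only under narrow conditions and its mechanism is unconfirmed. Next, she should divide each baseline-subtracted peak by the plate's vehicle mean and multiply by 100. Beside every score belongs the time from peak to half that height. Doses taking over twice as long as vehicle should be flagged, although this threshold is a judgment call.

She should then choose an unflagged concentration near her compound's own amplitude plateau. Around 150% of vehicle can already be useful.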